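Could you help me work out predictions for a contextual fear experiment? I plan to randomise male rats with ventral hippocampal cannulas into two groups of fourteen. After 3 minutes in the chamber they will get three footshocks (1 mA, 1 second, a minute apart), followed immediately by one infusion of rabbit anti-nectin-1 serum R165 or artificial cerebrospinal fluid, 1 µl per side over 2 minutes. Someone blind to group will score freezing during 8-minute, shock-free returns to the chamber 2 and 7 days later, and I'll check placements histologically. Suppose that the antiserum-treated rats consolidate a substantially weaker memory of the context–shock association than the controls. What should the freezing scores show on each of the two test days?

Freezing tracks the strength of a context–shock memory fairly well, so if this experiment misled you despite good placements and blind scoring, I would look first at the infusion. Artificial cerebrospinal fluid controls for volume and handling, but not for rabbit serum proteins. These might lastingly change activity or anxiety, and hence freezing, since the ventral hippocampus influences both. To conceal a substantial memory deficit, though, the serum would have to make rats markedly less mobile for a week, and to mimic one it would have to cause sustained hyperactivity or reduced anxiety. That is plausible after a sizeable lesion, but unlikely after one slow 1 µl infusion given at least two days earlier. Gross damage would also show in your histology. You would need non-immune serum to attribute the effect specifically to nectin-1, but that doesn't alter the prediction.

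The other possibility is that training is strong enough to leave both groups at ceiling. Three 1 mA shocks usually produce robust freezing, but rarely continuous freezing for eight minutes, so a substantially weaker memory has room to show.

You should therefore see less freezing in the antiserum group on both day 2 and day 7. As a rough illustration, controls might freeze for 50–70% of the first test and treated rats for 25–40%. Both groups may score lower on day 7 because the first test provides some extinction, and the gap may narrow, but the treated rats should remain below the controls.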